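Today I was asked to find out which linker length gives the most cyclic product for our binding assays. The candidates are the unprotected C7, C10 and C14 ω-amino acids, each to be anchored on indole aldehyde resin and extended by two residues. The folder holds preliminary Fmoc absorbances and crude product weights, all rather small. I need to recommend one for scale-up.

Product weight depends on initial loading, and for these sparingly soluble linkers, 3 Å sieves should anchor about threefold more than orthoformate. Support for that is slim, so I'll assay every batch and compare yields per millimole loaded.

First I'll reload. Each 150 mg portion gets 20 equivalents of linker dissolved in acetic acid (7.5 mL), dry methanol (5 mL) and sieves (5 g). After 18 hours at 37 °C, I'll decant from the sieves and give the suspension 18 hours at room temperature with NaBH3CN (30 equivalents). Hydrogen and HCN require hood venting, and the liquids are cyanide waste.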